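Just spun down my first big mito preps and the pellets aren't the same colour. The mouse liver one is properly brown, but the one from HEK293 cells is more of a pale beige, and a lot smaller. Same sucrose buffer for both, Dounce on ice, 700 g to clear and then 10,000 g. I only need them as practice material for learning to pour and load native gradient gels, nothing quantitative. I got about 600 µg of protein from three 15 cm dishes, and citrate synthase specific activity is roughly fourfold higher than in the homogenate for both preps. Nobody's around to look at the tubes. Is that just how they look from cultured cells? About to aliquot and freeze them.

Yes, that's how they look from cultured cells, so go ahead and freeze them. Liver pellets are browner because they are rich in haem proteins and iron, while HEK293 pellets are normally cream or beige, and much smaller because you start with far less material. Getting 600 µg from three dishes is reasonable, and fourfold citrate synthase enrichment is good for a crude prep.

A few things will make the gel practice easier:

- Make single-use aliquots of 100 µg, since repeated thawing damages supercomplexes. Each will cover one or two lanes.
- Spin the aliquots at 10,000 g for 10 minutes at 4 °C, remove the buffer, snap freeze and store at −80 °C. You can then resuspend directly in solubilisation buffer.
- Use the liver for your first gels, since you have more to spare and its bands are usually easier to see.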